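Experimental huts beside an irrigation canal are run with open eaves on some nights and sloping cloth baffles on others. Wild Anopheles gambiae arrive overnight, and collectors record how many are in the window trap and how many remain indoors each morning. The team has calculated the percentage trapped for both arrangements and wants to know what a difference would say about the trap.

Each mosquito counted has entered and then either reached the trap (T) or stayed in the room (R). The share T/(T+R) has odds T/R. If baffles multiply T by a and R by b, those odds change by a/b. Starting from equal counts, halving R alone therefore lifts the share from 50% to 67%, exactly as doubling T would. So estimate a and b separately, with intervals, before proposing diversion. Only a above one means greater capture, while low b may reflect restricted entry. Laboratories report differing patterns, so test which holds in your huts.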